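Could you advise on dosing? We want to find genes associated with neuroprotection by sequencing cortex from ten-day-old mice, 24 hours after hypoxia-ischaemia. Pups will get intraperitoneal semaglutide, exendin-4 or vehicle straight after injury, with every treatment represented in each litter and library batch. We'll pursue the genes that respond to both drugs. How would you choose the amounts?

Most people would worry first about litter and batch effects, but your allocation already keeps those separate from treatment.

I'd concentrate on your need for two different agents to be working well at once. Giving them an identical setting won't ensure that, because a value appropriate for one can misrepresent the other. Simulators meet this when they scale ionic charges by a single factor: magnesium behaves acceptably, calcium binds too weakly, and a false preference emerges. Each ion needs its own calibration.

Your drugs need the same, and the known hazard lies with semaglutide. In injured pups, 0.5 µg/g can cause deaths and hypoglycaemia that starts within 30 minutes and is still present at your collection time. Exendin-4 at that dose doesn't. The hypoglycaemia probably masks protection, so your overlap could lose the very genes you want.

Run a pilot in injured animals, since healthy ones may tolerate more. Start exendin-4 at 0.5 µg/g every 12 hours, and try single semaglutide injections across 0.1–0.5 µg/g. Measure blood glucose beforehand and at 30 minutes, 2 hours and 24 hours. My first candidate would be 0.25 µg/g with oral glucose at 2 mg/g, with matching supplementation in the comparison groups. Sequence only once each regimen reduces injury with normal glucose and no extra deaths.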